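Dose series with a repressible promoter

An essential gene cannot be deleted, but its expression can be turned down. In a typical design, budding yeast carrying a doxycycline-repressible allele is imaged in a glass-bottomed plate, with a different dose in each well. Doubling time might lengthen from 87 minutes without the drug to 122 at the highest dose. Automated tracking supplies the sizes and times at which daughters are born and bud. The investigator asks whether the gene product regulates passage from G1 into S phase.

Score every dose by G1 duration among daughters of equal birth size. Take the central 80% of birth volumes in the treated and untreated wells, and cut their overlap into ten equal intervals. Subtract the untreated median duration from the treated median in each interval, average the results, and plot this value against dose. A rising curve suggests that the product promotes G1/S, and a falling curve that it restrains it.

A plot of volume gain can show a convincing dose response with no change in regulation. Over doubling times of 86–124 minutes, size-matched daughters spend nearly constant time in G1, so their log gain falls in proportion to growth rate. Across this series, slowing alone would remove almost 30% of it, enough to imitate depletion of an inhibitor or cancel a substantial delay. Gain is best kept as a cross-check: when it falls while timing stays flat, the defect is in growth.

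That repression slows cells as a poorer diet does is an assumption. As a control, verify that wild-type curves of duration against birth size superimpose on carbon sources spanning these rates. Doses that slow growth further fall outside the established range.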